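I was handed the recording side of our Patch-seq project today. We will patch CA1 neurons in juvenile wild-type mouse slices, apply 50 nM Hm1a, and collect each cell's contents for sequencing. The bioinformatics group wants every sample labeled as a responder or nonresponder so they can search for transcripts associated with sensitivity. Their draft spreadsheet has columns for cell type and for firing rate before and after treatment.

Everything downstream rests on my labels, and those rate columns worry me. A neuron can fire at the same rate through a long somatic step while becoming much easier to recruit synaptically, probably through dendritic amplification. I would be filing real responders under the wrong heading. I need an input poised between success and failure.

I'll record in current clamp around −60 mV, limit holding current to 50 pA, and omit synaptic blockers. Schaffer collateral stimulation reaches pyramidal cells directly and oriens interneurons through them, so I'll cut angled parasagittal slices to help keep that relay. For each cell, I'll find the intensity giving four to six spikes from ten shocks at 1 Hz. Then I'll collect a baseline, apply Hm1a, and test at precisely the same intensity. That matters most, since retuning would erase the change I want.

How many trials does a label need? With probabilities p1 before and p2 after, and n independent trials each, the standard error of the change is sqrt[(p1(1−p1) + p2(1−p2))/n]. Ten trials give about 0.22, too close to an expected rise of around 0.3. Fifty give about 0.10. I'll take fifty and require an increase beyond both two standard errors and the range of changes in time-matched vehicle recordings. This rule is unvalidated, so I must measure that drift myself and hand over the uncertainties with the labels.

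Before harvesting, I'll retune to 50% firing and divide that intensity by the starting one, expecting less than one in responders. I'll also compare thresholds at matched probability, where dV/dt reaches 10 mV/ms, and cross-check with 10 ms rheobase pulses in both conditions.

I expect pyramidal responders even with inhibition intact, so those cells can't define my noise floor. I'll track fiber volley and field EPSP slope too, and warn the analysts that a response could involve upstream neurons, NaV1.2 or NaV1.3, and need not track NaV1.1 expression.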